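A bone researcher who finds plenty of the breakdown marker CTX in a mouse's blood will assume that its bone-resorbing cells are working hard. In some dense-boned mice they hardly work at all. The marker is probably high because an enlarged bone surface houses many more of them. Any index that grows with a side characteristic can flatter whoever has most of it.

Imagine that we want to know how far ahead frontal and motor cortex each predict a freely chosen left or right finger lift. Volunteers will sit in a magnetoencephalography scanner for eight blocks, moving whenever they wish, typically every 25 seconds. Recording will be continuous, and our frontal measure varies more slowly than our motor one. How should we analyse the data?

The two things being compared differ in a respect that nobody is asking about, and a score sensitive to it would pick a winner on the wrong grounds. The obvious score, when decoding first beats chance in movement-aligned trials, is just such a one. As cell number probably swells the marker, slow change lengthens the lead. Looking back from each lift, we see a lingering state and miss all the times it came and went without consequence. Frontal cortex could seem to decide first.

Aligned accuracy can climb for seconds in a signal useless for forecasting, with an onset that reflects how slowly it relaxes. So work forward. Take windows of past activity at evenly spaced times, and ask on held-out blocks whether they predict left, right or no movement within several horizons. If you also show aligned curves, shuffled labels are an inadequate baseline. Simulate each region's dynamics, let an independent random gate release movements at the observed rate, and plot the resulting ramp beside yours.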